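Mice with human antibody receptors are meant to reveal whether a human antibody protects against tuberculosis. I've been reading that, even untreated, they can have fewer lung bacteria than ordinary mice at two weeks. The reason is unknown, but borrowing the usual endpoint may leave little room to see protection.

I've also read about *Bacillus* WB800, a protein production host with leftover cloning vector in its chromosome. A PCR intended to detect a new plasmid can find that old DNA instead. I can't claim a common mechanism, but both stocks supply part of the readout before the experiment begins.

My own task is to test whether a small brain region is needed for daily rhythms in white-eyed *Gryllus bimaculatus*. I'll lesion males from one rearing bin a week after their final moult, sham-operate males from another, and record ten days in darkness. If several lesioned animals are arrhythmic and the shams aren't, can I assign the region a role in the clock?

I'd be assuming a normal starting rhythm, much as one assumes a normal infection in those mice or a vector-free *Bacillus*. Yet white-eyed crickets can carry a large *period* deletion that removes exon 2. Homozygotes behave like knockouts, and even those that eventually develop weak rhythms take 10–20 days, so my recording would probably miss them. If they clustered in the first bin, I'd credit surgery with an inherited defect. The evidence is from one colony, so I need to check ours before concluding anything.

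One untreated baseline won't do, because this allele varies between individuals. Nor will sequencing exon 2, where carriers show only their normal copy. I'll test virgin breeders for exons 1, 2 and 3 and an unlinked locus, counting repeated failure at just 2 and 3 as a possible genotype. Every founder must then show two copies by digital PCR, with a ratio near 1 against a single-copy autosomal reference, where a carrier should give 0.5. I'll split each cleared pair's sons between lesion and sham.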